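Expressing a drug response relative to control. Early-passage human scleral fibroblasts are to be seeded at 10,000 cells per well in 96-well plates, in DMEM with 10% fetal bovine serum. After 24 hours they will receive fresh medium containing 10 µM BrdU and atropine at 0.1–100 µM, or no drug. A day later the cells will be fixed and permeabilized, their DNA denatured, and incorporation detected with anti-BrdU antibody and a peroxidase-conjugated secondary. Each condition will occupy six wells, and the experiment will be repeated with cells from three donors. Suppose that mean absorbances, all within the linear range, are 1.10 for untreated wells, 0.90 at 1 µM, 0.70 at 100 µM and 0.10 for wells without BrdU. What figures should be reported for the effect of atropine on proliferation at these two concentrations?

Let's follow the BrdU from the medium to the plate reader. Cells passing through S phase during the 24 hours build it into DNA, where it stays even if they divide. Unincorporated BrdU washes away, denaturation exposes the incorporated label, and the antibodies turn it into colour. Atropine is washed out before detection, so it has little opportunity to interfere with the peroxidase.

Some colour comes from the plate, substrate and nonspecific antibody binding. The wells without BrdU put that at 0.10, so we subtract it from every reading. That leaves 1.00 for untreated cells, 0.80 at 1 µM and 0.60 at 100 µM, all within the linear range.

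Could we be losing signal because cells die and wash away with their DNA? To explain these results alone, atropine would have to remove roughly a fifth of the labelled cells at 1 µM and two fifths at 100 µM. That is implausible at 1 µM and unlikely at 100 µM for one day in 10% serum, since outright atropine toxicity generally needs concentrations approaching the millimolar range. A parallel viability stain would support the top dose, but we have no sign here that killing is driving the result. That dose is far above what muscarinic blockade needs, so we would not assign its effect to a particular receptor.

We should report BrdU incorporation as 80% of control at 1 µM and 60% at 100 µM, corresponding to 20% and 40% inhibition of proliferation as measured by DNA synthesis. We normalise each donor to its own blank-corrected control and give the mean and spread across the three donors.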